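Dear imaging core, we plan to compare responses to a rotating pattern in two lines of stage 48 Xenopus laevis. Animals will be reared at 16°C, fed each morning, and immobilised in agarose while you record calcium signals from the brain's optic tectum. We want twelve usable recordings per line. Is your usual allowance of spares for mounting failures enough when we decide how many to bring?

Fed tadpoles and a rotating pattern do bring a sampling problem to mind. If a response can be registered only through some additional behaviour, subjects that don't perform it drop out, however well they sense the stimulus. In the pattern-following test, that behaviour is swimming. Satiated animals appear to do too little of it for their direction to be scored, so we recommend about 24 hours without food before that test.

For this loss to occur, though, the measurement has to depend on swimming. Yours comes directly from the brain of an animal held still, so a tadpole inclined to rest can be recorded along with the others. Keep your morning feeds, and bring twelve per line plus the usual spares.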